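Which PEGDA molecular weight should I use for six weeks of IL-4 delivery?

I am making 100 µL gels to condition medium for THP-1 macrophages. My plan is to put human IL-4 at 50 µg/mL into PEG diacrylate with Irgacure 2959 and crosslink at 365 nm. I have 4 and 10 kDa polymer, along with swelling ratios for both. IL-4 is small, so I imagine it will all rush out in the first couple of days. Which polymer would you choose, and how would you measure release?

Use the 4 kDa polymer, but add the IL-4 only after the gels are cured and washed. Your bigger risk is getting almost nothing out: cytokine photocured at that concentration can give less than 2% detectable release. Radicals probably damage or attach a limited amount of protein, which goes unnoticed with concentrated model proteins but could be your entire dose. The mechanism is unsettled, and you should not count on carrier albumin for protection.

To make release last, build negative charge into the network, since IL-4 is positively charged.

1. Warm PBS to 70 °C and dissolve Irgacure at 0.5% w/v, protected from light. After cooling, add 10% PEGDA and 5% 3-sulfopropyl acrylate potassium salt (SPAK).
2. Exclude oxygen and illuminate the protein-free mixture for ten minutes at 365 nm.
3. Leave each gel in 5 mL PBS at 37 °C for five days. It should gain a little over half its weight.
4. Sterilise the gels and give them three rinses.
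5. Incubate each with 500 µL of IL-4 at about 2 µg/mL for 24 hours at 37 °C. Include a tube with no gel, and save the solutions and any later rinses.
6. Move each gel to 2 mL of medium with serum. Exchange all of it at 2, 4 and 6 hours, daily to day five, and every two to five days thereafter.
7. Run ELISAs. Subtract leftover IL-4 and gel-free losses from the amount offered to get uptake. Cumulative fractional release equals Σ(concentration × volume collected)/uptake.
8. Compare CCL18 and CCL22 induction by late samples, fresh IL-4 at the same concentration, and blank-gel medium.

Plan on concentrations falling to a few ng/mL in the later weeks, and check that this meets your cells' needs. Change the soak concentration to set dose and the SPAK level to set duration. The evidence covers only IL-4 in vitro with collected medium, so test direct gel contact separately if you need it.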